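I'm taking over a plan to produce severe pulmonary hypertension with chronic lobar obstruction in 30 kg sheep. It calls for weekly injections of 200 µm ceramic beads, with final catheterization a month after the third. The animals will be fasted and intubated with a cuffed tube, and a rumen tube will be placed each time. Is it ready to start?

Aspiration and bloat are the usual fears with anesthetized sheep, but the fasting and both tubes address those.

What bothers me is the mismatch between the intended site and the object sent to block it. A free particle keeps moving until the passage is about as narrow as itself, whatever the species.

These beads will pass through the lobar arteries. Any hypertension would come from small vessels, and we would be mislabelling it as proximal disease. I also suspect it would be mild, as it usually is in pigs.

In similarly sized pigs, long silk alone lodges proximally and persists, probably by tangling, giving about 50 mmHg four weeks after the final session. The recipe is 15–30 size 0 strands of 15 cm, flushed singly with saline, in weekly left, right and left sessions that spare the right cranial lobe. It needs no clot, beads or drugs. I can't assume that sheep respond alike, so I'll request a small pilot, map their branches first, and dose against pressures and cardiac output. Catheterization, angiography and necropsy at four weeks should show whether the pressure and the plugs hold.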